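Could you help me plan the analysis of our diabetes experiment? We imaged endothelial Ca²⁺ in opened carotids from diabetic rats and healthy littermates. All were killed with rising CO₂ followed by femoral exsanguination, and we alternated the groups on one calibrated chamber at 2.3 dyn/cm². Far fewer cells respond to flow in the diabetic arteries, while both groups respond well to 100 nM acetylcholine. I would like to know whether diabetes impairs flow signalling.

Weak flow responses alongside normal acetylcholine responses can be an artefact when rats are killed with certain pentobarbital products, such as Pentoject, whose effect survives washing. Your rats were killed with CO₂, so that cause is absent and the ordinary analysis applies. For each animal, calculate the percentage of cells responding to flow and, separately, to acetylcholine. Compare the groups with the rat as the experimental unit, and give each difference with its confidence interval. If the flow difference holds up, report impaired flow signalling in diabetic arteries that remain responsive to acetylcholine.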